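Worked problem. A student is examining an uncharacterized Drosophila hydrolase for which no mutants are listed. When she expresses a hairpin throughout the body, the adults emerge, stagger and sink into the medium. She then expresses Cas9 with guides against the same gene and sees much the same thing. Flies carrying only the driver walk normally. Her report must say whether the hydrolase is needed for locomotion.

She cannot yet say that it is. Many unrelated injuries leave flies mired in food, so RNAi and somatic CRISPR can match through two separate artifacts. She should make two sequenced germline null alleles and score trans-heterozygotes at the same temperature. If they also founder, she can claim a requirement, ideally with rescue. If they walk normally, she should run each reagent in null and wild-type backgrounds. Protection of the nulls supports genetic compensation, whereas a defect that persists without a functional target is an artifact of that reagent.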